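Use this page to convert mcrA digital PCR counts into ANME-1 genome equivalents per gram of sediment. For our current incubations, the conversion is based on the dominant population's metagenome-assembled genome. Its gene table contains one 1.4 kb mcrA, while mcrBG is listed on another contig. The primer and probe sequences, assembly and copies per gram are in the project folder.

1. Search the raw DNA between mcrG and the contig end against full-length ANME-1 McrA in six frames, because an operon copy may have escaped annotation.
2. Check the listed mcrA for flanking XerC/XerD-type integrases. Together with a terminal fragment, these indicate two probable loci.
3. Check primer and probe sites at both loci, sequencing across the break if necessary, since only amplifiable copies count.
4. Divide copies per gram by amplifiable loci. Assuming one when two amplify doubles the estimate. If the count remains unresolved, report both conversions.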